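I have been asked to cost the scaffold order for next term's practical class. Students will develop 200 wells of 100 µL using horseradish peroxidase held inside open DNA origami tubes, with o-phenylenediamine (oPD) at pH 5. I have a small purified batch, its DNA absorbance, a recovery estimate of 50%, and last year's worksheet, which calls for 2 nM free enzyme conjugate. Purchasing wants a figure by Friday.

First I will measure r, the initial rate per mole of origami divided by that of free conjugate, in the class's buffer and substrate. Absorbance cannot tell me activity. Tubes can run about fivefold slower with oPD, and worse with tetramethylbenzidine, yet well-loaded closed cages can run nearly tenfold faster under other conditions. Findings conflict for untested reasons, so I will assume neither.

The wells need 40/r pmol. I will add pilots and repeats, then divide by 0.5. Before those extras, r = 0.2 would raise my order from 80 to 400 pmol.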